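Boiling samples before SDS-PAGE can erase the immunoblot signal of even a small, globular, membrane-associated protein that purifies without detergent. Native *Helicobacter pylori* ComFC, about 190 residues long, is undetectable in boiled extract but gives a specific band in unboiled extract. If you skip boiling only for proteins with several transmembrane helices, you can therefore discard a usable antibody or wrongly conclude that a protein is not expressed.

When blotting native *H. pylori* ComFC, skip boiling. The band is weak, but it is enough to follow the protein through cell fractionation. Keep extracts cold with protease inhibitors and load promptly after adding sample buffer, since heat no longer inactivates proteases.

Why boiling removes the signal is unknown. One untested explanation is that the protein aggregates. Another is that the antibody recognises a folded epitope that boiling destroys, in which case a different antibody could work well on boiled samples. Skipping boiling recovers the signal either way.

The effect is established for this one protein with one antibody, which does not make boiling safe elsewhere. With a different antibody, a homologue or another membrane-associated protein, check on your first blot:

1. Split wild-type and deletion-mutant extracts in SDS sample buffer, and boil half of each.
2. Blot equal amounts on one gel. Identify the specific band by its absence from the mutant, since unboiled proteins can migrate anomalously.
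3. If boiling weakens or removes that band, use unboiled samples. Otherwise, keep boiling.
4. If neither treatment shows it, the result is inconclusive. Estimate your detection limit by spiking folded, purified protein into unboiled extract.

Boiling remains right when you need to unfold proteins or separate complexes that resist SDS alone, such as outer membrane porins or SNARE complexes that you want to measure as monomers. It is also right when the paired blot shows an equal or stronger specific band after heating. Otherwise, leave native *H. pylori* ComFC unboiled, and when any membrane-associated protein's band is missing, try an unboiled aliquot before blaming the antibody or low expression.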